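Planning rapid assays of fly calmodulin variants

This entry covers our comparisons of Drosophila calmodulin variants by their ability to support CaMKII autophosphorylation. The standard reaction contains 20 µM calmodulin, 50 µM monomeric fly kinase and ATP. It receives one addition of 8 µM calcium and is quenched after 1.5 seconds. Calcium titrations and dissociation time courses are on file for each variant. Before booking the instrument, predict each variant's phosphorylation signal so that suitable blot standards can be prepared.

1. Model calcium loading through time. This choice matters most, because taking fully loaded calmodulin (CaM4) from an equilibrium equation can raise the prediction a hundredfold or more. The likely cause is that scarce calcium is scattered among fast-releasing N-lobes and slow-filling C-lobes. Allowing only CaM4 to bind kinase causes an opposite, severalfold error that cannot compensate.

2. Conserve the 8 µM calcium across all species, because binding drains a single addition.

3. Write mass-action equations for all nine combinations of zero, one or two ions per lobe, both free and kinase-bound. Calmodulin usually attaches to kinase before it finishes loading.

4. Keep each cycle thermodynamically consistent by setting Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) equal to Kd(kinase, before loading)/Kd(kinase, after loading). Fit each variant's dissociation traces to apportion this ratio between on and off rates, which affinities alone cannot fix.

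5. Let calmodulin-bound subunits pair and react. Start at 1 per second for CaM4 and 0.05 to 0.1 per second for one loaded lobe, since partial loading activates weakly. Treat these rates as provisional for fly proteins.

6. Sample uncertain parameters and rank their partial rank correlations with output at 1.5 seconds to see what needs measuring. Include pairing affinity and kinase affinity for calcium-free calmodulin, which both matter at low calcium.

7. Plot free calcium and every state. Combined CaM4 species above 2 µM reveal a mistake, since each holds four ions.

8. For faster screening, load each lobe's two ions together while keeping the kinetics. Expect this four-state model to run high by tens of percent.

9. Check a pilot reaction before preparing all the standards, because these error sizes come from well-mixed monomer models and lack experimental validation. Recompute them for clamped calcium, pulses or holoenzymes. The gap should narrow with sustained saturating calcium and longer reactions.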